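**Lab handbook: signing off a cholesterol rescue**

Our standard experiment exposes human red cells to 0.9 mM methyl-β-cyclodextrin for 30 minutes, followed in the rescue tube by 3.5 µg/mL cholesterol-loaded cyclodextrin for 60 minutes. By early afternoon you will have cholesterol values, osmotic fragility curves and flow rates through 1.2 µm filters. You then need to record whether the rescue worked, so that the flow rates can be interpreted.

Do not sign until you have seen the cell rims. Cholesterol content and osmotic resistance can both recover while rim cholesterol domains remain absent and flow remains poor.

1. Work with fresh untreated, depleted and rescued cells from one donor, because refrigerated blood loses domains.
2. Check washed-cell extracts for depletion and full return without excess. This settles the amount only.
3. Make up the cholesterol probe mCherry-D4 with 1 mg/mL albumin and spin for 10 minutes at 20,000 g, since aggregates could pass for domains. Avoid filipin, which deforms the cells.
4. Incubate live cells in suspension with 0.55 µM probe (25 minutes, 20 °C), then wash gently to remove free probe.
5. Give them four minutes to attach to poly-L-lysine, replace the medium, give them four more to spread, and go straight to the confocal. Be consistent, because spreading and temperature alter domains.
6. Treat a separate attached sample with 0.75 µM BODIPY-sphingomyelin for 15 minutes. This marks central domains, which can return on their own.
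7. **Score rim and central domains separately on each visible face.** Overall fluorescence can mislead because binding does not require domains. Cross-check unspread cells in uncoated chambers in case spreading has affected positions.
8. Sign off only when content, counts and rim fraction (rim count over total count) all match the untreated tube. There is no validated cutoff, so agree on tolerances from untreated replicates first.
9. If only content and central domains return, write that down. Poor flow then neither excludes cholesterol nor demonstrates nonspecific damage. With normal haemolysis, volume and shape, the sample helps separate amount from organization, but biconcavity alone proves little because it survives domain loss.

This practice rests on limited room-temperature work. Domains are fewer at 37 °C, the probe may influence their position, and their causal role is unproven. Another regimen might restore them, so image any new one.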